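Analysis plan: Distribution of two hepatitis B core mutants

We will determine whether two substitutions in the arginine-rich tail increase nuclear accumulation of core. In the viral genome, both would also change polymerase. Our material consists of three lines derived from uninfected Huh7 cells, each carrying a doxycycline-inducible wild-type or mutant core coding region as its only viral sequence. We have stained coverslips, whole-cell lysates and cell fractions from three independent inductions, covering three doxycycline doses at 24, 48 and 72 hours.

We will compare each mutant directly with wild type. Nuclear accumulation can be understated when polymerase is supplied from another plasmid to compensate for an overlapping mutation, since excess polymerase favors cytoplasmic core. These lines make no polymerase and receive none. No helper titration or related qualification of the results is needed.

1. We will first describe wild-type localization at every dose and time. Wild-type core may be appreciably nuclear soon after expression begins or when levels are low, so these observations will define the baseline.

2. Each mutant sample will be paired with wild type from the same induction, dose and harvest, stained with the same antibody and imaged with the same settings.

3. Core abundance will be measured by Western blotting against a loading control. Equal doxycycline does not guarantee equal expression in separate lines, and any pair with clearly unequal core levels will be flagged.

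4. A colleague will code the images. The scorer will assign about 500 core-positive cells per sample to mainly nuclear, mainly cytoplasmic or mixed categories, using criteria fixed beforehand.

5. The primary outcome will be the number of mainly nuclear cells divided by the number of core-positive cells scored, at the middle dose and 48 hours. We will subtract the wild-type proportion from the mutant proportion within each induction and report all three differences with their mean. The induction is the unit of replication. Other doses and times will be secondary outcomes.

6. Nuclear and cytoplasmic fractions will be blotted for core and compartment markers. Fractionation may be less sensitive than microscopy, so a small shift seen only in images will be reported as such.

A reproducible increase at comparable expression will be interpreted as nuclear accumulation caused by the substitution. A mutant that remains cytoplasmic will be reported as cytoplasmic under these conditions.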